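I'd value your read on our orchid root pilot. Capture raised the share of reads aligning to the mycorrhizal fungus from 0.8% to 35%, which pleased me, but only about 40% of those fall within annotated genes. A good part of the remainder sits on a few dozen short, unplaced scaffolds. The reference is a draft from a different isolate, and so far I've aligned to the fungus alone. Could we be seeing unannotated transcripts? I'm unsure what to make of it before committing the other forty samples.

My best bet is ribosomal RNA, possibly including the orchid's. Ribosomal repeats often end up on short, unplaced scaffolds, and rRNA is abundant enough to survive capture, especially from total RNA libraries. With only the fungus in your reference, conserved plant reads can align there too, inflating the 35%. Mitochondrial RNA or contaminant scaffolds come next. Unannotated transcripts would usually be spread more widely.

The quickest check is to BLAST the most heavily covered regions and run barrnap on those scaffolds. Then realign to the fungus and orchid together, including organelles, using a related orchid if necessary. Keep multimapping reads, since discarding them hides ribosomal repeats.

If it's rRNA, exclude those reads and check that no probes target it. If you used total RNA, try poly(A) selection before capture, since even clean probes may not stop the carryover. The benefit varies between systems, so first compare coding fractions both ways on a root with little fungus. Plant and fungal rRNA depletion is also worthwhile if it costs less than extra sequencing. Mitochondrial and contaminant reads can simply be set aside. If you instead find spliced fungal reads, assemble them with StringTie and extend the annotation, or try Trinity if your isolate aligns poorly.

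As it stands, about 14% of your reads fall in fungal genes, which is workable. If that survives joint alignment and gene detection levels off when you subsample, go ahead with the other forty. About 35 million pairs each would give five million fungal gene counts.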